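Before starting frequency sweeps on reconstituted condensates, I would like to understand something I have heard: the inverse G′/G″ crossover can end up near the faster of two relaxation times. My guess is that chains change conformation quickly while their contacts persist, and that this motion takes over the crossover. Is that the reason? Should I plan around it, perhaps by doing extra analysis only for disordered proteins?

Plan for the effect, but do not select samples by disorder. It appears in some mixtures of disordered polymers and some with folded domains, and is missing from others in each group.

What sets it is the balance of viscosities. For modes separated fivefold or more, the inverse crossover moves nearer the fast time when the fast-to-slow viscosity ratio rises past about 0.25. Conformational motion might supply that fast mode, but this remains a hypothesis. Two fitted modes could also be standing in for a wider spectrum.

You can proceed without settling that. Fit G′ and G″ simultaneously, letting each Maxwell mode contribute ηω/(1 + ω²τ²) to G″ and ωτ times that amount to G′. Try one mode and two. Keep the crossover if one is sufficient. If two are clearly superior and the slow time is much longer than the inverse crossover, quote the slow time with its uncertainty. Extend the sweep downward if its reciprocal falls below your angular frequencies or it depends on your lowest couple of points.

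Run that comparison on every composition, folded or disordered.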